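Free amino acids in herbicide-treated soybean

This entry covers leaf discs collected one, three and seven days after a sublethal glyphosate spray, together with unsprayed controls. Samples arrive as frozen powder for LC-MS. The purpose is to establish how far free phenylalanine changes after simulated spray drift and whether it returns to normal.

Glyphosate can raise arogenate, which unbuffered extraction converts to phenylalanine. Sprayed leaves may therefore read too high, concealing a real decline.

1. Extract 30–40 mg for one hour on ice in 400 µL of 2:1 methanol:chloroform, including 25 µM norvaline to track losses.
2. Pellet the debris (20,000 × g, 5 minutes, 4 °C).
3. To 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. This critical step cuts conversion from about half to 5% or less.
4. Vortex for 5 minutes, recentrifuge, and freeze-dry up to 250 µL of upper phase. Take it up in 100 µL of 80% methanol with 1 mM NaOH, because arogenate must stay alkaline.
5. Use zwitterionic HILIC and assign phenylalanine by its standard's retention time, because arogenate produces a later peak of identical mass in the spectrometer.
6. Prepare parallel aliquots with water and no NaOH, because the size of the bias in soybean is uncertain. Extra phenylalanine with less arogenate reveals conversion.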